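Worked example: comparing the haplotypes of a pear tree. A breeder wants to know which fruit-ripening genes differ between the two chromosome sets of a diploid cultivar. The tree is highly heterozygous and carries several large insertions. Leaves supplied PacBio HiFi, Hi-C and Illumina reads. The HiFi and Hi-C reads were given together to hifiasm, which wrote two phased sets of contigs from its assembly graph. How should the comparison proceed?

Sequence unique to one haplotype may have nothing to align to on the other. This matters when FALCON-Phase places haplotigs on primary contigs, because it drops unaligned ends unless placement is changed to retain their entire length. The pear, however, was phased within the hifiasm graph, so it never passed through that trimming step and needs no edit. Proceed as usual. Check completeness against the Illumina k-mers with Merqury, align the two assemblies, and compare their ripening genes. Confirm any apparent absence with read depth and reads spanning the breakpoints.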